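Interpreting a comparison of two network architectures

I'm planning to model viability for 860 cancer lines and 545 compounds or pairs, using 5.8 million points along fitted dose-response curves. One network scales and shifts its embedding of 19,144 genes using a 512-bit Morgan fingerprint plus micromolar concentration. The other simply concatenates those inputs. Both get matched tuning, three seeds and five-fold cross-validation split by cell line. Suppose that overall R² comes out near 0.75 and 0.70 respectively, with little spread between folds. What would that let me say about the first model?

You could say that the scale-and-shift model predicts fitted viability better than concatenation for unseen cell lines treated with these compounds, cutting squared error by about a sixth (unexplained variance falls from 0.30 to 0.25).

Matched tuning, repeated seeds and consistent folds make luck an unlikely explanation. Points along a curve are highly correlated, but splitting by cell line keeps each curve on one side of the split, and both networks face the same targets. Overall R² includes dose effects and average compound potency, so it doesn't isolate how well either model ranks lines for a given drug. The split also leaves performance on new compounds untested.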